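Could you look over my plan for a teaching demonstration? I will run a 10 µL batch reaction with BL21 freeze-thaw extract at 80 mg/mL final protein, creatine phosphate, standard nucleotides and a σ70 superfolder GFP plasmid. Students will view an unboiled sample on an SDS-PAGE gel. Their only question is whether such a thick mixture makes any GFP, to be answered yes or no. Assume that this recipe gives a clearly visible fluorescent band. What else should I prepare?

Concentrated batch extract needs more nucleoside triphosphates than dilute extract to reach its best yield. Under your conditions, standard levels give about a fifth of the dilute yield, and doubling them roughly triples output. That matters when someone compares amounts across extract concentrations, needs more product or is struggling to detect it.

Your students only need to see that GFP is present, and we are taking the band as clearly visible. A brighter band would give them the same answer, so there is nothing to gain from adjusting the mix.

Prepare the reaction as planned, along with a matching tube that has no plasmid. Load both unboiled, since boiling destroys GFP fluorescence, and put purified superfolder GFP in a neighboring lane. Thick extract glows strongly by itself, so have the students judge the gel instead of the tubes. They should look for a band that lines up with the purified protein and is missing from the lane without plasmid.

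Keep your standard nucleotides, and count that band as a yes.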